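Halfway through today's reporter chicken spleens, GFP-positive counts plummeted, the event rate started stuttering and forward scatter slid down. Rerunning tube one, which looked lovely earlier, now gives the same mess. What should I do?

This is most likely a partial clog in the nozzle or sample line. A stuttering event rate with falling forward scatter points to fluidics, and tube one failing too argues against a problem with the later spleens. Air in the flow cell is the next candidate, followed by low sheath or a pressure leak.

1. Stop and put the samples on ice in the dark. If you are sorting, set aside the current collection tubes, as their purity is now suspect.
2. Check the sheath level, tank seal, pressure and waste, and bleed any air from the sheath filter.
3. Backflush the sample line and prime or purge the flow cell. Recovery at this point suggests a bubble or loose plug.
4. Run the approved cleaner or 10% bleach for five to ten minutes at a high flow rate, then water for the same time.
5. On a sorter, inspect the stream. If it is skewed or the breakoff has moved, remove the nozzle and sonicate it in water for about a minute, if the manufacturer allows, or replace the nozzle or chip.
6. Run QC beads with time on the x axis. You want a steady rate and the usual intensities and CVs. If sorting, redo the drop delay once the stream is stable.
7. Filter tube one and rerun it at the original settings. If it looks as it did earlier, carry on. Don't raise voltages or move gates to compensate.

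If beads still look bad after two cleaning rounds, call the facility staff, as the sample line may need replacing. If beads pass but tube one stays poor, check it for clumping and cell death with fresh viability dye.

Chicken spleen clumps readily because of thrombocytes and DNA from damaged nucleated erythrocytes. Pass each remaining sample through 35 to 40 µm mesh immediately before loading, at about 10 million cells/ml in cold buffer with 2 mM EDTA.

Finally, plot scatter against time in today's files to find when the trouble began, and rerun everything from that point.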